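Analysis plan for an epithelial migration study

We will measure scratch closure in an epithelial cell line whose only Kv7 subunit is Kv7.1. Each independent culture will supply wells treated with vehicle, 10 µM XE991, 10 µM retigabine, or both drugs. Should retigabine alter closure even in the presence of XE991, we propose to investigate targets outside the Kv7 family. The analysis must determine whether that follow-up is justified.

Compare both drugs with XE991 alone, and treat a reproducible difference as grounds to seek another target. For each well, calculate the fraction of the initial gap closed at a fixed time. Average replicate wells, take the treatment difference within each culture, and report the mean difference with its 95% confidence interval. Analyze retigabine against vehicle in the same way, and check viability in all groups.

This interpretation would be unsafe if retigabine could enhance Kv7 current left unblocked. It does so with cloned Kv7.3/Kv7.5, carrying current above baseline despite XE991. Since laboratories obtain differing results, cells with those subunits would require our own recordings in vehicle, at steady block, and with opener added. Our line has only Kv7.1, however, which retigabine does not activate. Rescue of that channel cannot explain a persisting effect, however incomplete the block.

If retigabine changes closure in XE991-treated cultures that remain healthy, we will proceed directly to other targets without adding current recordings.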